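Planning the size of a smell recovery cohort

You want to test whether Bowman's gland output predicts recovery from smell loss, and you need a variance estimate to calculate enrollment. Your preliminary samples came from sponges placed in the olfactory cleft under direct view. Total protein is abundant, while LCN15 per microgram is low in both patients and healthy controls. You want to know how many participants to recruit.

Check the samples' origin before calculating enrollment. Cleft sponges probably collect largely respiratory mucus, however carefully they are positioned. Your variance may therefore reflect the mixture collected, and recruiting more people will not make that mixture more olfactory.

Repeat the preliminary collection by head-down lavage, which can raise LCN15 per unit protein about tenfold. Have participants kneel with the forehead on the floor, deliver 1 mL of 37°C saline into one nostril, and wait one minute. Catch the fluid when they stand, freeze it at once in liquid nitrogen, and keep it at −80°C.

Obtain respiratory mucus with a ten-minute nostril sponge, and apply this formula.

Enrichment = (sample LCN15 / sample protein) ÷ (respiratory LCN15 / respiratory protein).

The lavage advantage rests on limited evidence from healthy people, so confirm it against cleft sponges in opposite nostrils. Review posture first if controls show poor enrichment.

Then calculate enrollment from the variance of normalized LCN15 obtained with the better-enriched method. Allow for age, since older adults can have lower values despite normal smell.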